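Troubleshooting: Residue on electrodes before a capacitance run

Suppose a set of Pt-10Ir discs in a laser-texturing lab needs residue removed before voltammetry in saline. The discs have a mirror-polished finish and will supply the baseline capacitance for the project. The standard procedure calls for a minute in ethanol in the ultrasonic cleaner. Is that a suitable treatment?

Yes. Ultrasonic cleaning becomes a concern when this alloy carries femtosecond-laser texture. On surfaces made near 10 J/cm², a minute in ethanol detaches parts of that texture and leaves lower capacitance than a CO₂-snow jet would. These discs are polished smooth, so they have neither delicate structures nor laser deposits to lose.

Immerse them in clean ethanol with their faces clear of the glass and of each other. Sonicate for one minute, rinse with fresh ethanol and then deionized water, and record the baseline as usual.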